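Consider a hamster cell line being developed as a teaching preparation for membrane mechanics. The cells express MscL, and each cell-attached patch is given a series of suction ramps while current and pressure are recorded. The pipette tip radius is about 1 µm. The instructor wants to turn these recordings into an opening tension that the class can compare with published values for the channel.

Force balance on a curved patch gives a tension of rP/2, where P is suction and r is approximated by the tip radius. Suppose, as a simple model, that the bilayer bears a fraction f and the cytoskeleton bears the rest. Adding glass adhesion γ gives τ = γ + frP/2, so opening occurs at P = 2(τ − γ)/(fr).

A first ramp thus confounds opening tension with an unknown f. If f is one half, the required suction doubles. If repetition weakens the support, f approaches one, and small, partial bursts give way to large, quiet, sharply closing full responses.

It follows that we should cycle until several full responses appear, classify waveforms blind to pressure, and reject sweeps without baseline recovery. Average only full onset pressures per cell, reporting partial responses and unconverted patches separately. Then apply τ = γ + rP/2, with γ = 1.6–3.7 mN/m and 133 Pa per mmHg. A threshold of 90 mmHg would give roughly 8–10 mN/m.

This mechanism is inferred from limited neuronal evidence, so verify that full thresholds plateau and agree with excised patches.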